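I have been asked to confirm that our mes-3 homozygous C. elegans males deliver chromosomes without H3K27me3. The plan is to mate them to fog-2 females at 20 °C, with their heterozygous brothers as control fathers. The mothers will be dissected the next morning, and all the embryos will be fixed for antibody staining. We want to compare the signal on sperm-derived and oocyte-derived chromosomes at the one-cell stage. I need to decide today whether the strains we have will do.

Does the choice of female matter? It would if I were scoring adult fertility, because sterility from unmarked sperm reportedly needs mes-3/+; fem-2(ts) mothers, feminized at 24 °C, with broods grown at 15 °C. Using fog-2 could then give a false negative. But these embryos are fixed at one cell, and I am only looking at what the sperm brought in. That needs no sensitized mother. I will use fog-2 at 20 °C as planned, stain both crosses together, and take the oocyte-derived chromosomes as my internal staining control.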